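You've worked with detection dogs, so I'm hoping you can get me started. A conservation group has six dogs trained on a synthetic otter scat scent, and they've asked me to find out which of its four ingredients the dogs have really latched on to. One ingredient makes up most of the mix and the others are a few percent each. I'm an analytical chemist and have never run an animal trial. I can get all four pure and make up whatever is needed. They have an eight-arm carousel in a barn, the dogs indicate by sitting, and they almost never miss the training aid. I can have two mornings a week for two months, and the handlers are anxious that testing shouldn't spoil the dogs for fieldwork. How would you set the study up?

I'd slip occasional test odours, called probes, into ordinary carousel runs. Use eight: each ingredient alone, showing what is sufficient, and each mixture lacking one ingredient, showing what is necessary. Start by matching their headspace levels to the training aid by SPME GC-MS, and check for impurities, since a trace compound may dominate for a dog.

Spend two mornings establishing a baseline, aiming for 90% correct, and getting the dogs used to target-free runs and occasional unrewarded finds. Then use twelve for testing, leaving two spare. Give each dog about twelve runs per morning: two probes, two blanks and eight with the aid. That allows three rounds of the eight probes per dog.

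At training strength, even a weakly learnt ingredient may trigger a sit. If several ingredients do in round one, use the remaining rounds for all four singly at one common dilution, about tenfold below the smallest ingredient's training level. That level is a guess for dogs, so go lower if they sit for everything and higher if for nothing. A miss could also mean they can't smell it, so treat rankings as provisional without a separate detection check.

Randomise positions, balance probe order, and fill the other arms with carrier blanks and distractors, some unfamiliar, so novelty isn't a cue. Keep the handler and everyone in sight blind, with a hidden assistant signalling rewards. Use fresh pots and gloves, wipe the arms, and video sits and sniffing time. Compare probes with distractors dog by dog, giving first encounters most weight, as individuals often differ.

To protect fieldwork, leave probes unrewarded, follow each with a rewarded find, and agree to pause any dog dropping below baseline. If possible, use a spare morning to test real otter scat, since that is what the group needs them to recognise.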